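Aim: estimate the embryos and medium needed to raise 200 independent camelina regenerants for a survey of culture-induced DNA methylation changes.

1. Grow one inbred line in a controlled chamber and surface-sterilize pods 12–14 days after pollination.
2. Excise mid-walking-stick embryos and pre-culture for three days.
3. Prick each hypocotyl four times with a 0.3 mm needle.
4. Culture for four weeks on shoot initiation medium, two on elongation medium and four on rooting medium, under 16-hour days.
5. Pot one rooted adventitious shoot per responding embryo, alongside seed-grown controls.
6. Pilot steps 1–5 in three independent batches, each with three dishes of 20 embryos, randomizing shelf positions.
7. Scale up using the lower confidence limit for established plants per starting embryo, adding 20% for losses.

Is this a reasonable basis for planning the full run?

What could make this pilot predict 200 regenerants and still leave the full run short? I would look first at what gets counted. These embryos retain their shoot apex, so they can simply germinate, and those shoots would inflate the yield without having regenerated. However, the plan specifies adventitious shoots, and growth from a pricked hypocotyl can be distinguished by position from the original shoot between the cotyledons. Applied as written, step 5 excludes those seedlings. Taking only one shoot per embryo also prevents several products of one regeneration event from being counted as independent.

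Next I consider losses that a count of responding embryos would hide. Camelina shoots may root poorly, become waterlogged or flower early in culture, and then fail in soil. Here the pilot runs through potting and measures established plants per starting embryo, so those failures are already included, along with contamination and excision damage. Embryo competence could drift with pod age, but the line is inbred, the chamber is controlled and embryos are selected by visible stage. Three separate batches should give a first view of the remaining variation.

I also wonder whether 180 embryos are enough. With only three batches, the interval may be wide, but using its lower limit turns that uncertainty into extra material. As a rough illustration, a lower limit of 25% would call for 800 embryos, or 960 with the allowance, which means 48 initiation dishes at the piloted density. Medium for later stages can be scaled from pilot consumption. Methylation differences caused by wounding or developmental age could affect interpretation of the eventual survey, but they would not alter this estimate of supplies.

I would go ahead as planned. The pilot uses the same procedure and endpoint as the full run, and I am fairly confident that the risk of a serious shortfall is low. The likelier error is a modest surplus of plants.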